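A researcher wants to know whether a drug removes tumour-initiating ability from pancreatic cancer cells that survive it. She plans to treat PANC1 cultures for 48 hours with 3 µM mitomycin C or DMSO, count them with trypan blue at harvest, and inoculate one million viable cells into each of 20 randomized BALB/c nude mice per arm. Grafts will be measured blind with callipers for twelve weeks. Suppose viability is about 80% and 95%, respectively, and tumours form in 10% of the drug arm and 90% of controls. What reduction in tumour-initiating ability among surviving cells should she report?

The comparison depends on whether a million trypan-negative cells means a million survivors in both arms. Trypan blue only tells you that a membrane is intact at harvest. Mitomycin C crosslinks DNA, and cells with irreparable damage can remain intact for days or weeks before dying in mitosis or settling into permanent arrest. This is why it is used to make feeder layers, which are alive but cannot divide. Your 3 µM is about 1 µg/mL, lower than a typical feeder dose, but it is applied for 48 hours instead of two or three, so the cumulative exposure is comparable. Extensive loss of reproductive capacity is likely, even at 80% viability.

Would that be enough to explain the result? Under a rough single-hit model, takes of 90% and 10% correspond to about 2.3 and 0.1 initiating units per inoculum, a difference of around twentyfold. If only about 5% as many treated cells remained able to proliferate, you would get that entire difference with no change in tumour-initiating ability among the true survivors. This exposure could easily leave fewer than that. Equalizing dye-excluding cells corrects only for the small amount of early death, and twelve weeks of observation cannot distinguish doomed cells from lasting survivors that fail to initiate tumours.

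She therefore shouldn't report any figure for reduced tumour-initiating ability among surviving cells. She can say that pretreatment reduced tumour take from 90% to 10%, an 89% relative reduction per million dye-excluding cells, most likely through delayed death and permanent arrest. To answer her question, she should measure colony formation from the same harvests, let treated cultures recover after washout until proliferation resumes, if it does, and graft those cells in limiting dilutions alongside matched controls. Only a deficit beyond the loss of general clonogenic capacity would support a specific effect on tumour initiation.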